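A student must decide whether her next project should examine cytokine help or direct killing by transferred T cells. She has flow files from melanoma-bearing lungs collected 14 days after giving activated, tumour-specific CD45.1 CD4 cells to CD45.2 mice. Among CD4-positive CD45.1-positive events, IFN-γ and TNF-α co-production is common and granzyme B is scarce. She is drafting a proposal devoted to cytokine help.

**1. Which feature of her analysis could misdirect the project?**

She required CD4 on activated cells long exposed to tumour antigen. Within a week, many such donors can be CD4-negative, with more granzyme, stronger killing and less cytokine co-production. Her gate would undercount donors, conceal killers and overstate polyfunctionality.

**2. What should she do before choosing?**

She should recalculate everything from all live CD45.1-positive singlets, setting the threshold with tumour-bearing mice given no cells. Only afterwards should she divide by CD4, using unstimulated samples for proportions. The supporting evidence involves one specificity, so her own files must show whether the negative subset is substantial.

**3. If it is, how can she test whether killing deserves study?**

She should sort each subset and culture it with equally mixed, differently labelled MHC-II-positive targets carrying cognate or irrelevant peptide, at ten effectors per target for 16 hours. Percent killing equals 100 × (1 − R/R₀), with R and R₀ the surviving cognate-to-irrelevant ratios with and without effectors. Even strong killing would not prove the subset necessary for tumour control.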